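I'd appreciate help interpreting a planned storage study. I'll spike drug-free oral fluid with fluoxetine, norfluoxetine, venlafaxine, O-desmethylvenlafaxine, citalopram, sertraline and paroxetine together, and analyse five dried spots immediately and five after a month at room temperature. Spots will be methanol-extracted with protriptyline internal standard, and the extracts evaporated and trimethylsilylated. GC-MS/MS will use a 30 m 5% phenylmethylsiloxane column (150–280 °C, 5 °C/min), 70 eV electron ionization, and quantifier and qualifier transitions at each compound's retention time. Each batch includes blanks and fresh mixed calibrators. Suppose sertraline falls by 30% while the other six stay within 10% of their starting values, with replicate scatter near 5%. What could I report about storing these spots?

Each batch is measured against fresh calibrators with an internal standard added at extraction, so changes in instrument response over the month should largely cancel. With five spots per time point and scatter near 5%, the standard error of the difference is roughly 3 percentage points. A 30% fall is about ten times that and well beyond the customary ±15% stability limit, while changes within 10% meet that limit.

Because the drugs are spiked together, it is reasonable to ask whether one could contribute to another's signal, especially as several of these amines give similar fragments. To do so, it would have to elute at the same time and also yield the monitored precursor and product ions. A 5 °C/min ramp on a 30 m column spreads these compounds over many minutes, with peaks only seconds wide, and a substantial overlap would generally disturb the qualifier ratio. The calibrators also contain the same mixture. For interference to explain the loss, a neighbour would have to supply roughly a third of the initial sertraline signal and then vanish, yet all six other compounds barely changed. Shared signal is therefore not a credible explanation for this pattern.

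You could report that fluoxetine, norfluoxetine, venlafaxine, O-desmethylvenlafaxine, citalopram and paroxetine are stable in dried oral fluid spots for one month at room temperature, at the concentration and on the material tested. Sertraline is not, with only about 70% of its initial amount recovered, whether through degradation or poorer extraction from aged spots. Give the mean percentage remaining and confidence interval for each compound, along with the storage conditions. A month at room temperature is acceptable for the six, while samples intended for sertraline need prompt analysis or a separately validated shorter or colder storage period.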